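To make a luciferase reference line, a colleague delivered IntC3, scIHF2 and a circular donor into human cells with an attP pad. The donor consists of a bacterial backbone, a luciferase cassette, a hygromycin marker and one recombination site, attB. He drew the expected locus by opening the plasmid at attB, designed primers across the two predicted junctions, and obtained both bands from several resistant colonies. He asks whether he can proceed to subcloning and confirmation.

Yes, his map is the right one. IntC3 upsets the usual prediction when a donor offers attL alongside attB, because the pad then tends to recombine with attL and take in the whole plasmid from that point. His plasmid has attB as its sole site, so there is no competing entry point. Ordinary attP × attB recombination applies, placing the complete donor, backbone included, between attL and attR junctions. He should keep his primers, subclone the positives, sequence both junctions and check copy number as usual.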